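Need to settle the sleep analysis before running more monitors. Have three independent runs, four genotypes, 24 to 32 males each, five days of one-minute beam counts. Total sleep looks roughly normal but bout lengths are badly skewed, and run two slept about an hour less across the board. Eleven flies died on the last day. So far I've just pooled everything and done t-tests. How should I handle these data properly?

Replace the pooled t-tests with models that include run as a block, counting each fly once.

1. Define sleep as at least five inactive minutes. Discard day one for acclimation and exclude the eleven dead flies entirely, since activity changes before death. Report deaths by genotype.
2. Calculate each fly's average daily sleep, bout number and bout length, separating day and night.
3. Fit total sleep as genotype plus run, both fixed effects. Keep run two, since the run term absorbs its shift.
4. Fit the same model to log-transformed mean bout length and check the residuals. If they remain poor, permute genotypes within runs.
5. Report planned comparisons with Holm correction and confidence intervals.

Plot each run separately to check that genotype differences repeat, and include every genotype in future runs, randomised across monitors.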